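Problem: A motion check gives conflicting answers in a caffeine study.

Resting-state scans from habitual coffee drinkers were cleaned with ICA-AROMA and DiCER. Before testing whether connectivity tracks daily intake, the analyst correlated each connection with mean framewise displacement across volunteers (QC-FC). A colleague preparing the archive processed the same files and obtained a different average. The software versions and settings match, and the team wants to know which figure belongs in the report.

Likely cause: Both figures may be legitimate draws. Random ICA initialization changes what AROMA discards, and DiCER amplifies the change. Even with around a hundred volunteers, allow for swings of roughly 0.1 in signed mean QC-FC. That estimate rests on little evidence, so establish your own.

Remedy:

1. Freeze the volunteer list, preprocessed inputs, parcellation and DiCER options.
2. Launch about ten ICA-AROMA passes, logging a different seed for each.
3. Give each pass its own tissue signals, DiCER regressors, filtering and connectivity matrices.
4. Calculate QC-FC within each pass. Record the median absolute value alongside the signed mean, since opposite signs cancel.
5. Publish the average and range of both across passes, and do likewise for the caffeine association.

If every pass is identical: Look for cached decompositions or a default seed overriding yours.

What will not help: Locking the seed makes the two analysts agree on one arbitrary outcome. Bootstrapping volunteers from one output misses the variation entirely. Averaging matrices across passes scores a different pipeline.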